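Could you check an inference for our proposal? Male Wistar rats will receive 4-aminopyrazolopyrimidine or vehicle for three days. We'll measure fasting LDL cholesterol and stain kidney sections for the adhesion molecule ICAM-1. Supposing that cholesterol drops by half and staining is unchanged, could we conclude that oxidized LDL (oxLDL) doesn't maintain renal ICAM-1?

Your argument moves from less of a substance to less of one particular form of it. But a smaller pool can contain just as much of that form if it becomes richer in it.

Should the rats' remaining LDL become more oxidized, their kidneys might see the usual amount of oxLDL, and you'd be rejecting a hypothesis that you hadn't tested. In wild-type mice, limited evidence indicates that this drug can nearly double oxidation per unit while halving LDL, so total oxLDL barely moves. Nobody knows why, and rats need their own check.

So no, cholesterol wouldn't support that conclusion. Propose measuring oxLDL per mL, in plasma protected immediately with EDTA and antioxidants. Load equal volumes for the oxidized-phospholipid antibody E06 and for anti-apoB, beside native and oxidized standards. State that you'll interpret unchanged staining only if oxLDL falls beyond assay and control variation, and that otherwise you'll also suppress oxidation and measure again.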